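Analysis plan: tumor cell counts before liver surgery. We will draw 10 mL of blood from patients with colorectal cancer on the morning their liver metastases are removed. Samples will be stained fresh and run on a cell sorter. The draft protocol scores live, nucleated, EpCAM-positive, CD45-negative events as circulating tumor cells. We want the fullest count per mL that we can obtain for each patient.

These counts come from cells that have circulated among leukocytes, whose vesicles can give them CD45. The draft gate would therefore discard some real tumor cells. We will instead identify leukocytes with pooled CD3, CD14, CD16, CD19, CD20 and CD56. CD45, in its own channel, will only subdivide lineage-negative, EpCAM-positive cells, and both subsets will count. Because tumor cells can also carry CD3, CD14 or CD16, we will collect lineage-positive, EpCAM-positive events separately, adding those verified by imaging and ideally copy-number profiling. Each subset will be reported alongside its healthy-blood background.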